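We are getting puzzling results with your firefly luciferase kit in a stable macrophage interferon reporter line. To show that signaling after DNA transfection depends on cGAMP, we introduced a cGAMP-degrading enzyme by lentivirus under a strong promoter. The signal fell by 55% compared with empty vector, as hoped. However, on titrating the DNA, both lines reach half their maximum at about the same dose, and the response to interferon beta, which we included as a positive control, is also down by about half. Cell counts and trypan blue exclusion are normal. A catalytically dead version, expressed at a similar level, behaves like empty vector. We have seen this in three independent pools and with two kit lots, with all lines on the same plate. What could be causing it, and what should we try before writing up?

The similar loss with interferon beta, which bypasses cGAMP, and the unchanged half-maximal dose suggest that the enzyme's activity affects the readout or downstream signaling. Normal viability and the dead mutant cannot exclude this, since catalysis itself may be responsible. The 55% drop therefore neither supports nor refutes cGAMP dependence.

1. The enzyme may be consuming ATP. This is my first suspect if it is ENPP1 or a relative, which can hydrolyze the reagent's ATP and release inhibitory AMP. Spike equal amounts of purified luciferase into unstimulated lysates from all three lines and follow the light for 20 minutes. If the active lysate reads lower or fades faster, dilute the lysates and read immediately, or switch to an ATP-independent reporter.

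2. Removing basal cGAMP may reduce tonic interferon priming, lowering STAT1 and IRF9. This is likelier with a selective enzyme such as poxin. Check resting ISG transcripts, total STAT1 and interferon-induced phospho-STAT1. Inducing the enzyme shortly before stimulation should lessen this effect.

3. Nucleotide hydrolysis in living cells may reduce reporter production without killing them. Suspect this if luciferase protein falls while interferon-induced ISG transcripts remain normal, and try a weaker promoter.

Run the spike test first. Before writing up, measure cGAMP by ELISA and phospho-IRF3 or Ifnb1 mRNA about four hours after DNA transfection. A cGAS knockout that loses the DNA response but still responds to delivered cGAMP would give you the strongest independent evidence. You could also let cGAMP accumulate by deleting ENPP1, and look for a lower half-maximal DNA dose with an unchanged interferon curve. This may not work in every system, so check that cGAMP actually rises.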